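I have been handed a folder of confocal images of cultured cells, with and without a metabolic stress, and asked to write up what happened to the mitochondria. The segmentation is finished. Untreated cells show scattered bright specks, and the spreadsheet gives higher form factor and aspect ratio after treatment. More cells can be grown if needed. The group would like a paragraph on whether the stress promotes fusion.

The controls are specks, and that changes how I can read the spreadsheet. Form factor is perimeter²/(4π × area), with a minimum of 1 for a circle. Breaking up a tubular network lowers it, but almost anything that deforms a dot raises it, including budding during fission. A rod three times longer than it is wide scores about 1.5, and so does a circle touching a bud a quarter of its diameter. Both shapes raise aspect ratio, so that column cannot decide between them.

I will first confirm that control values sit near 1. Then I will look up the high scorers in the raw images and note whether they are smooth tubules, buds, dumbbells or clusters. This only gives me clues, because a resolution of 200–250 nm can hide necks and merge neighbors.

The answer depends mostly on an independent size measurement. I will request transmission electron microscopy at the same time point, starting with 100–150 mitochondria per condition across several independent cultures. For each profile I need the maximum Feret diameter, its greatest edge-to-edge distance. Sections cut at arbitrary angles, so I will compare whole distributions as well as culture means. Smaller profiles would support fragmentation despite the higher score. Longer profiles with continuous tubules would support elongation.

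If they are smaller, I will look for depolarization, mitochondria in autophagic vacuoles, increased autophagic flux and lower citrate synthase activity, which would make a link to mitophagy plausible. Evidence for budding as the cause of such rises is indirect, so I should not assume that either.

For now, my paragraph will say that mitochondria became less circular, reflecting either elongation or budding. Smaller profiles would let me write "consistent with fragmentation." Any statement about fusion or fission rates must wait for live imaging.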